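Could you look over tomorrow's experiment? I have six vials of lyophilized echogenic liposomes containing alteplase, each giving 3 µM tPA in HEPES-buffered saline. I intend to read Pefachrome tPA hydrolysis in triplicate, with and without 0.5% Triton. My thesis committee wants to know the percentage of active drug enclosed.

Add PAI-1, because enclosed alteplase can cleave your substrate and would be scored as external. Incubate intact and already lysed aliquots for five minutes with or without 12 µM active PAI-1, then dilute and read.

The enclosed percentage is 100 × inhibited intact rate/uninhibited intact rate. That leftover activity is the result you want, provided it withstands more PAI-1 and largely disappears in lysed samples and free alteplase controls.

Results vary across labs, so still compare uninhibited rates. If lysis adds clearly more than Triton's effect on free enzyme explains, your estimate will run low.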